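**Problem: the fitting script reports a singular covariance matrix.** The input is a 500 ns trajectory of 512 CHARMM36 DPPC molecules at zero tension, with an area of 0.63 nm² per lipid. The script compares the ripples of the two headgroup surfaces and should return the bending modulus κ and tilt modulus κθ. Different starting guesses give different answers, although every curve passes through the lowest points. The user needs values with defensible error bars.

The patch is too small to determine the parameters. The two surfaces move together only below a decoupling wavevector qd, roughly 0.82 nm⁻¹ for this model. That is a quarter lower than in MARTINI, so all-atom work needs nearly double the lipids that coarse-grained experience suggests.

To confirm this, calculate the box side L = √(Na/2) from the total lipid count N and area per lipid a. List q = (2π/L)√(i² + j²) for integer i and j, keeping nonzero values under 0.9qd. Only 0.49 and 0.70 nm⁻¹ survive, whereas three unknowns call for at least four magnitudes. Neither a different optimizer nor more frames will create them.

Treat 1,500 lipids as the minimum, and choose 1,800 or more for errors near 5%. The longest waves relax slowly, so sample well beyond your present 500 ns.

From the leaflets' Fourier amplitudes, form C(q) = Re⟨h₊(q)h₋(q)*⟩. Fit L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴] with qd free, then recount using the fitted qd. Take error bars from the scatter among equal-magnitude wavevectors and from changes in the fitted range.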